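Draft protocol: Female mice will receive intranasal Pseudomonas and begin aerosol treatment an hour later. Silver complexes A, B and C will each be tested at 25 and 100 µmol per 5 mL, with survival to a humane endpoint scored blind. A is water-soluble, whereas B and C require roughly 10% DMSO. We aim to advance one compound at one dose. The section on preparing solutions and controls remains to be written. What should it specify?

Comments: The candidates have unequal needs for a carrier, which invites standardizing on the most demanding. Yet a carrier can modify a treatment's effect differently at each dose, and a carrier-only control is blind to this.

A is the compound that standardizing would put at a needless disadvantage. On the limited evidence available, soluble silver complexes lose most or all of their high-dose survival advantage in 10% DMSO, for unknown reasons. You might therefore reject A at its most useful dose. Giving DMSO to every group would not cancel that loss, so specify the following:

1. Prepare A in sterile water at both doses.
2. Dissolve B and C in DMSO, then add water to reach the lowest shared percentage that keeps their high doses dissolved.
3. Include a concurrent infected sham per vehicle.
4. Add A in the DMSO vehicle at both doses, solely as a bridge.
5. Subtract the matching sham's survival from each arm's. If A's benefit depends on vehicle, rank B against C, but compare them with A only as formulations.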